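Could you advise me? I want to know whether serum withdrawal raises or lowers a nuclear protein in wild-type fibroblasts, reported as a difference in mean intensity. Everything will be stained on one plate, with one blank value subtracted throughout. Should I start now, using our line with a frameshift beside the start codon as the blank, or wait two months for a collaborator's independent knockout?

Start-to-finish handling on one plate disposes of the common worry about staining batches.

What catches my eye is a slightly altered gene standing in for an absent one. Incomplete inactivation inflates a baseline, which matters whenever the answer depends on where zero lies. Frameshifts like yours can leave up to about 10% of normal protein, probably by restarting translation downstream, even when discovery mass spectrometry finds nothing. That would distort a fold change or a claim of complete loss.

You want a difference, though, and the same number comes off both groups. Whatever protein the blank contains cancels exactly, so the collaborator's line would give you the same answer.

Go ahead now with your own line. Keep exposures identical and unsaturated, subtract the common blank, and report starved minus fed intensity with its confidence interval across independent cultures.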